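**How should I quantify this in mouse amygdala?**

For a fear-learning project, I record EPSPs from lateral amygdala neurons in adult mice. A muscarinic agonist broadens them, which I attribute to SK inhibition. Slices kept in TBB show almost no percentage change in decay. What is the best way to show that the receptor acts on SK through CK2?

**Best answer**

Measure apamin-sensitive tail current under voltage clamp, with and without TBB. CK2 inhibitors can stretch EPSPs independently of SK, leaving little room for an agonist effect, and percentages conceal this.

In TTX and XE-991, step from −50 to +10 mV for 100 ms and back. Record tails before agonist, during it, and in 100 nM apamin. If CK2 is required, TBB should push (I_agonist − I_apamin)/(I_baseline − I_apamin) toward 1.

The evidence comes from rat hippocampus and is mixed, so check whether TBB alone slows your amygdala EPSPs in apamin.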